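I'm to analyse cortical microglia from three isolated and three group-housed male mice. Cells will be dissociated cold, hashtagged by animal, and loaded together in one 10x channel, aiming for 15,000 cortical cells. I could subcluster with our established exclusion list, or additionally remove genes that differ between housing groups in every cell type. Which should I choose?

Comparing two groups from pooled material makes me think of batch effects. When groups are prepared separately, each can pick up a technical signature that clustering mistakes for biology. Cmss1 and Cdk8 can mark a whole mouse library like that, hence their place beside Gm42418 and Malat1, and the value of looking for shifts shared by unrelated cell types.

But that screen compares expression libraries, and I'll have one, with three separately tagged mice per group to expose any quirk of an individual dissociation. Both housing groups will share the capture, amplification and sequencing, so a library-wide rise would reach them alike. The extra screen would have no library difference to detect, and might remove a real response to isolation.

I'll use the established list, assign cells by hashtag, subcluster the microglia together, and compare proportions mouse by mouse.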